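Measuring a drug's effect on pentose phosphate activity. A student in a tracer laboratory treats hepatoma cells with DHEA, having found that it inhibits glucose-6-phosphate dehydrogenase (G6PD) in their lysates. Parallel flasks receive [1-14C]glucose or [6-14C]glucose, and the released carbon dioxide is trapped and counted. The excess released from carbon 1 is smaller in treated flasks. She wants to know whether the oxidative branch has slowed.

The first thing to establish is whether the enzyme meets the same substrate in the cuvette and in the cell. With [18F]FDG it does not. DHEA can raise that tracer's uptake and oxidised products even though G6PD knockdown lowers those products. FDG work therefore needs inhibitor assays with FDG-6-phosphate and separate knockdowns of G6PD and hexose-6-phosphate dehydrogenase. Reports of this behaviour are mixed, and FDG users should test it in their own cells.

This student's tracers are chemically ordinary glucose. They become glucose-6-phosphate, the enzyme's natural substrate, so the conventional analysis applies.

Subtract the cell-free blank from each count, divide by the specific activity of the corresponding glucose, and normalise to cell number and incubation time. Then calculate:

Oxidative branch activity ≈ carbon 1 release − carbon 6 release.

The subtraction works because the oxidative branch releases carbon 1, whereas glycolysis followed by the citric acid cycle releases both about equally. If the difference is consistently smaller across independent cultures, she can conclude that DHEA slowed the pathway.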